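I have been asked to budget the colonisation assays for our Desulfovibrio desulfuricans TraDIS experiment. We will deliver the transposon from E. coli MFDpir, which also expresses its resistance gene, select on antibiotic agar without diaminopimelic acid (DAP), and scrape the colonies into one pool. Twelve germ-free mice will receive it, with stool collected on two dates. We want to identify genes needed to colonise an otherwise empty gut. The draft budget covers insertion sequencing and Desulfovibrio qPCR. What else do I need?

I need to pay for a test of that otherwise empty gut. E. coli can show up in stool DNA from germ-free mice given only a Bilophila wadsworthia library made with MFDpir, presumably through donor survival. Our recipient differs, but the procedure is close enough to warrant looking. The antibiotic does nothing against our donor, leaving DAP withdrawal as the sole selection against it, and Desulfovibrio primers will miss E. coli.

1. I will plate the actual inoculum on LB with and without DAP and incubate aerobically to exclude Desulfovibrio. Testing an aliquot ahead of dosing matters most, as it could save a whole cohort.

2. I will plate weighed stool from every mouse in the same way on both dates. That needs 48 plates before dilutions, plus a donor positive control in each run.

3. I will allow for pir PCR on any colonies, to distinguish the donor from other E. coli.

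4. I will price shotgun stool profiling as an additional check, remembering that DNA does not prove viability. For loads I also need flow cytometry, since each species' cells per gram are estimated as its relative abundance multiplied by total cells per gram.

5. I will reserve money for cleaning up a pool that contains donor. An independent second counterselection that Desulfovibrio tolerates may do the job, so the reserve must also cover retesting before gavage.

6. I will tie the reporting to the results. Negative inoculum and stool let us proceed with a stated detection limit. Without testing, we could only describe mice given the library and say that carryover had not been ruled out. Finding E. coli means reporting a mixed exposure and confirming key fitness differences with a verified donor-free pool.

I am putting the plates and pir PCR in the core budget, with cleanup and a repeat cohort as contingency.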